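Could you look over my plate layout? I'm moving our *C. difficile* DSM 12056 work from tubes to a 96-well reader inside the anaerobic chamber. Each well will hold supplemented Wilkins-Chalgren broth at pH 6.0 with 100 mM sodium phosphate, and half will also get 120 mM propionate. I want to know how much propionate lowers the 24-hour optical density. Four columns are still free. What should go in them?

Spend them on buffer concentrations. Propionate at that dose more than halves this strain's turbidity by itself, but adding 100 mM phosphate nearly abolishes growth. Your propionate-free wells won't warn you, because that phosphate is harmless alone at pH 6.0.

Lay out paired wells, with and without propionate, at 0, 10, 50 and 100 mM phosphate. Subtract blanks and divide each propionate reading by its partner's. Check initial and final pH in duplicate wells. If the ratio moves with phosphate and pH doesn't explain it, adopt a weaker or different buffer, verifying that it keeps pH steady and removes the shift.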